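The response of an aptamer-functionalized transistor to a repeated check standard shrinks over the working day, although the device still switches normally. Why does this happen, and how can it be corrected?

Most likely the sensing layer is losing working aptamers, since normal switching only shows that the channel and gate still function. In biological samples, the usual cause is fouling, sometimes with nuclease damage. In clean buffer, suspect target remaining bound between readings, followed by loss of thiol-anchored aptamers under repeated bias.

First try a fresh standard at the morning's temperature, which excludes a degraded solution or a warming room. With a neutral target, the signal comes from the aptamer changing shape, and a few degrees can sometimes shrink that change while binding persists. If the response follows temperature, calibrate and measure at one where the signal is strong. Otherwise, soak the sensor in blank buffer for 15 to 30 minutes and retest. Recovery points to carryover, so lengthen the washes. If it stays low, compare sensors cycled in buffer, left unpowered in buffer, and left unpowered in sample.

Loss mainly in sample calls for filtration, a PEG or zwitterionic coating, or nuclease-resistant aptamers. Loss mainly with cycling calls for a narrower gate range and no bias between readings. Loss even at rest suggests an unsettled monolayer, so improve the backfill and condition overnight in buffer.

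To correct the data, express responses as gate voltage shifts (current change divided by present transconductance), which removes gradual changes in gain. Bracket every five or so samples with a blank and standard, interpolate the sensitivity, and verify with a second concentration. Recalibrate or replace the sensor once it loses roughly 20 to 30%, because rescaling also magnifies noise.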